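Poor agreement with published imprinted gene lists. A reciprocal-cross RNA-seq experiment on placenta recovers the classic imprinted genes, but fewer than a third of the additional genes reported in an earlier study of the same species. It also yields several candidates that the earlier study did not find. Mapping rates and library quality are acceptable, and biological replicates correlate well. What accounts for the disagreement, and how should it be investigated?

The likeliest explanation is false positives among the additional genes, in either study. Classic imprinted genes have strong biases, whereas new candidates often lie near thresholds, where maternal contamination, mapping bias and statistics that ignore biological variation easily tip the call. Low coverage and real differences in strain, stage or dissection explain some of the remainder.

Reanalyse both datasets through one SNP-aware pipeline with a replicate-based model, comparing only genes informative in both. Compare effect sizes as well as lists, since a matching bias that misses significance suggests limited power. Bias that follows strain is not imprinting. An excess of maternal candidates suggests contamination, especially if they are expressed in decidua or blood. In invasive placentas, strong false biases can survive correction against decidua, because maternal cells bordering trophoblast enter the fetal sample but are diluted in that reference.

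Validate survivors by pyrosequencing or amplicon sequencing in independent reciprocal samples, using purified trophoblast or embryo transfer for maternal candidates, even those on both lists.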